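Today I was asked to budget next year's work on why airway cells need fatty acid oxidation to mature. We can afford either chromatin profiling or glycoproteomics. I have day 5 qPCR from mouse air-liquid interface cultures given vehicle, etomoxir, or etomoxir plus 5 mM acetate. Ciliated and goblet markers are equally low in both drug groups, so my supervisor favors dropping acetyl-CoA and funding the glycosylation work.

The whole spending decision rests on a rescue that may have had no chance. Acetate, like citrate, can halt these cultures at 5 mM even with pH corrected, conceivably by feeding back on oxidation. An acetyl-CoA measurement would not expose that.

My first budget line is therefore a repeat with acetate alone added, using three independent cultures, equal sodium and pH, and a day 0 baseline. If acetate suppresses the markers as much as etomoxir does, our existing result cannot choose between the projects. I would then titrate down and retry, provided a tolerated dose exists.

My second line covers separate inhibition of SLC25A1 and ATP citrate lyase from airlift, with cilia scored around day 10. Restricting cytosolic acetyl-CoA can reduce ciliation, though not in every lab's hands, so we must check ours. I will include histone acetylation blots to confirm depletion, plus knockdown or BMS-303141 before accepting a null.

Poor ciliation in healthy cells keeps chromatin profiling in contention. Normal ciliation despite depletion favors exploring glycosylation, although its causal role would still need demonstrating.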